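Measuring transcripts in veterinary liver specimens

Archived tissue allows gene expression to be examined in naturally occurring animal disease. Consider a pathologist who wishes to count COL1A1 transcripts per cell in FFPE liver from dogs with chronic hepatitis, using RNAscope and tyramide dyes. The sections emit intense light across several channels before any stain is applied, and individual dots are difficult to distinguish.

Tyramide detection leaves the section free of dye throughout amplification, which creates an opening for photobleaching. After hybridization and AMP1–3, illuminate the slides on a white lightbox for 30 minutes in fresh PBS containing 4.5% hydrogen peroxide and 24 mM sodium hydroxide. Wash thoroughly before adding HRP and fluorophore. Completed amplification trees remain detectable, whereas bleaching before hybridization compromises staining, probably through RNA damage. Evidence is sparse and may not extend to canine liver, so first compare canine PPIB counts and dapB on adjacent treated and untreated sections.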